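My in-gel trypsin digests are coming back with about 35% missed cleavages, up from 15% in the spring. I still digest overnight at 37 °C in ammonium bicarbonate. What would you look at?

I'd suspect the trypsin first, particularly if you've been using the same stock since spring or have changed lots. Reconstitute a new vial in 50 mM acetic acid or 1 mM HCl and freeze single-use aliquots at −80 °C. Dilute to about 12.5 ng/µL just before use.

Next comes pH. Ammonium bicarbonate drifts alkaline with storage, while acid left from destaining can overwhelm it. Make it fresh at 50 mM, wash the pieces thoroughly, and spot a little digest on pH paper, looking for about 8.

The enzyme may also be failing to reach the protein. Cut 1 mm cubes, destain fully, dehydrate in acetonitrile and let that evaporate, then rehydrate in trypsin on ice for 45 to 60 minutes. Cover with buffer and check that the pieces are still wet in the morning and the incubator really holds 37 °C.

Before using any samples, re-search a spring file with today's settings, since allowing more missed cleavages or changing the proline rule can raise the figure. Then digest identical BSA bands with old and new trypsin, each in old and fresh buffer. That separates the two reagents in one night, and if all four are poor, look at handling.

If it stays high, use a trypsin/Lys-C mix, which helps most when the missed sites are lysines.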